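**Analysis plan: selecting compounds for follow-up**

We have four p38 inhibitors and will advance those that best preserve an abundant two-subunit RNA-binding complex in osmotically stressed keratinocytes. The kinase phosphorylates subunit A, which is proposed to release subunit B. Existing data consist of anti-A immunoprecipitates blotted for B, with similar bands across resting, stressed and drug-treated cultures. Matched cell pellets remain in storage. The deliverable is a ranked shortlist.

The ranking will rest on the B/A ratio in p38 immunoprecipitates prepared from the stored pellets.

The existing blots cannot separate the compounds because they average over every copy of A. With a fraction f of complexes on the kinase and a proportion d of those losing B, the average declines by about f × d. Were f 2%, even complete loss would be invisible, and an effective drug would look like an inert one.

1. **Establish recovery.** We will confirm that A stays with p38 in our lysis buffer, supplemented with phosphatase inhibitors. We will estimate f as the fraction of input A recovered divided by the fraction of p38 recovered, recognizing that wash losses bias it downward.
2. **Capture the kinase.** An antibody to total p38 will be used so that resting and stressed samples are comparable. We will budget milligrams of protein per sample.
3. **Quantify three proteins.** Each eluate will be probed for p38, A and B, with separate exposures for inputs as needed. Bands must exceed the IgG background, and inputs must be steady. B should disappear from eluates of cells lacking A.
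4. **Confirm an effect of stress.** Ranking will proceed only if stress lowers B/A while A/p38 holds. A parallel decline in A and B will be scored as reduced binding.
5. **Rank the compounds.** We will order them by how fully they restore resting B/A across independent cultures. Differences within replicate scatter will count as ties. Compounds that displace A from p38 will be reported separately.
6. **Locate the change.** Anti-A pulldowns from the same lysates will show whether it extends beyond the bound pool.

This design has limited precedent, chiefly from Akt, and will fail if p38 binds too briefly. A lower ratio could also mean preferential binding to free A, and shortlisted compounds will still need a downstream functional assay.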